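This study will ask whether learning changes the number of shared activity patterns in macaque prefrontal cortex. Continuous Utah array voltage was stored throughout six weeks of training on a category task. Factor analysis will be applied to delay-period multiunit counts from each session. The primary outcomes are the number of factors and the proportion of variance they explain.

Electrodes hundreds of micrometres apart can share background voltage even after median subtraction. This can produce simultaneous crossings with ordinary waveforms, whose covariance factor analysis would treat as neural. We will therefore whiten voltages spatially before detecting events.

Live channels will be high-passed at 300 Hz and median-subtracted. Their covariance, EΛEᵀ, will define W = E(Λ + εI)^(−1/2)Eᵀ, with ε stabilizing near-zero eigenvalues. A first whitening pass will identify events exceeding 3σ. We will omit those periods from the unwhitened data, recalculate the covariance and W, and transform the complete recording. Detection will start at −6σ of the whitened background, subject to waveform inspection. Deflections beyond 20σ will be rejected, and minima within 0.2 ms will be resolved in favour of the lower.

Because this procedure has little formal validation, every session will also be processed without whitening. We will compare correlations and ±0.5 ms coincidences across distance, matching rates if they fall. Factors will be fitted once coincidences approach chance, taken as the partner's rate times 1 ms. Slow drift and multiunit pooling will remain possible contributors to shared variance.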